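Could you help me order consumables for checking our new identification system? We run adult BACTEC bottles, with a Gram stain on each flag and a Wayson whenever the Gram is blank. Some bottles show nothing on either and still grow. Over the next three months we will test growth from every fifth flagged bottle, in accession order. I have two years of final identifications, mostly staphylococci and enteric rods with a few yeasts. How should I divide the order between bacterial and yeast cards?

Divide the order in the same proportions as your past isolates. Multiply the expected number of flags by one fifth, then by each group's historical yield per flagged bottle, and add cards for controls and repeats.

You would need a much larger yeast allowance if you were collecting only bottles with two blank smears, since yeasts slip past both stains far more often than common bacteria do. Taking every fifth accession is independent of the smear result, so those bottles will turn up at their normal low frequency, which your records already include.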